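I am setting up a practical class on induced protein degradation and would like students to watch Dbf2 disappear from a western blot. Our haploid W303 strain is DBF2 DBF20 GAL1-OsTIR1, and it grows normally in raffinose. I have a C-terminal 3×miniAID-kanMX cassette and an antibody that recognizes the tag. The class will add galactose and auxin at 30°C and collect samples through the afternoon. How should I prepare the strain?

The usual first move is to integrate the cassette directly, and that is right for your strain. Tagging becomes dangerous when a weakened protein is the sole source of an essential activity. In dbf2-2 dbf20Δ cells, either one or three C-terminal miniAID repeats are lethal without induction, and CDC14-TAB6-1 must go in beforehand. You have wild-type DBF2, and DBF20 supports life even without it, so you need no bypass.

1. Amplify the cassette with homology arms that place it in frame, replacing the DBF2 stop codon.
2. Transform, allow a few hours of recovery in YPD, and select with G418.
3. Check both junctions by PCR, confirm the fusion by western blot, and freeze independent clones.
4. Rehearse the practical in 2% raffinose, inducing OsTIR1 with 1% galactose before adding 0.25 mM indoleacetic acid. Include a solvent-only culture and a loading control.
5. Choose the class sampling times from that rehearsal.

Tell the students to judge depletion by the blot. The cultures should keep dividing after Dbf2 is gone, because Dbf20 is still present.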